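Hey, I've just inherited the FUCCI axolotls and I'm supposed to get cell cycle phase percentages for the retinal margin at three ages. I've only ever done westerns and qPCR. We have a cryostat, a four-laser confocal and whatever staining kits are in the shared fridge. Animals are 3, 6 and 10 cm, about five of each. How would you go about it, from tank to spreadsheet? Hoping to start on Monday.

I'd count reporter colors in DAPI-stained cryosections, taking one spare animal through everything first. Before Monday, confirm your animal approval, book cryostat and confocal training, and check which color marks G1, because lines differ.

Euthanize in buffered MS-222 or benzocaine per your protocol, record body length and remove the eyes. Nick the cornea and fix in 4% PFA overnight at 4°C. Wash in PBS, sink in 30% sucrose and freeze in OCT with dorsal marked. Cut 16 to 20 µm sections onto charged slides, keeping those through the central eye. Stain with 1 µg/ml DAPI for ten minutes and mount, keeping everything dark. Native fluorescence usually suffices, with anti-GFP and anti-RFP as the fallback.

Take stacks at 20x or 40x with 1 to 2 µm steps, scanning channels sequentially with fixed, unsaturated settings. Image both margins in three to five nonadjacent sections per animal.

Define the margin consistently, from the retinal tip to where layering begins. Count blind with Fiji's Cell Counter, marking mitoses by condensed chromatin, then scoring every other DAPI nucleus as Cdt1 only (G0/G1), both (G1/S or G2/M), Geminin only (S/G2) or neither. Aim for a few hundred per animal, and use one spreadsheet row per section, then pool by animal, so n is five per size.

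Both colors is ambiguous because the axolotl Cdt1 reporter can return before division. That may not hold in retina, so check your pilot's mitoses for both. To split the class, give EdU 8 to 24 hours before fixation, long enough to label mitoses but few Cdt1-only nuclei. Unlabeled doubles are G1/S and labeled ones G2/M.

FUCCI can't separate G0 from G1 or S from G2. If that matters, add PCNA staining for the first, or a short EdU pulse in separate animals for the second.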